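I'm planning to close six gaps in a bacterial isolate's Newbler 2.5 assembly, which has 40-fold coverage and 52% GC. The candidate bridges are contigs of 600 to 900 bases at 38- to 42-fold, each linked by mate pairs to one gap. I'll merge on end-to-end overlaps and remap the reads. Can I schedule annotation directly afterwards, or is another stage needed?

A strict overlap requirement raises the question of whether some class of real joins is bound to fail it, since those would be discarded unseen. With Newbler, that class is collapsed repeats. A contig built from several loci can end in the flank of one, so at the others you have to accept a local match and trim the tip in favour of the unique flank.

That requires a contig drawn from more than one place, however. Yours have single-copy depth, and each has mates at only one gap. There is no second locus to contribute a conflicting tip.

Go ahead with the end-to-end merges, counting each overlap once. Do your normal remapping to confirm the joins, and book annotation to follow it directly.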